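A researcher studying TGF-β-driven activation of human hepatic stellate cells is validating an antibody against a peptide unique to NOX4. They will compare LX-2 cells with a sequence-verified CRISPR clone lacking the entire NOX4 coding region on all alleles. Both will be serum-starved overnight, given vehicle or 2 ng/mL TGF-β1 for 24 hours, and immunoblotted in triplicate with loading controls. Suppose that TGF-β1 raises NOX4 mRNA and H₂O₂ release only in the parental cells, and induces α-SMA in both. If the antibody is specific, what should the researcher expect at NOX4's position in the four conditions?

The knockout lanes are the easiest to predict, provided nothing carrying the epitope remains. A small CRISPR indel can leave truncated or exon-skipped protein, and NOX4 has several splice variants, while an immortalized line such as LX-2 may carry extra chromosome copies. Here, however, the entire coding region is verified absent on all alleles, so no form of the peptide can be made. Related oxidases should not contribute either, since the peptide is unique and the antibody is assumed to be specific.

The next question is whether more mRNA means more protein. Many NADPH oxidases are switched on by assembly of existing subunits, so their output can rise with no change on a blot. NOX4 is constitutively active with p22phox and is controlled mainly through its abundance. A rise in both transcript and H₂O₂, confined to parental cells, therefore points to more enzyme, and 24 hours is ample time for it to accumulate.

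A blank treated knockout lane would be less informative if the clone had stopped responding to TGF-β1, because an inducible cross-reacting protein could then disappear too. Induction of α-SMA in both lines shows that the response is still operating. It does not imply residual NOX4, since Smad signalling can drive α-SMA without it.

That leaves the baseline. LX-2 cells are partly activated on plastic and can express some NOX4 without added ligand, but the protein is scarce and the cells have been starved. The vehicle band could fall below detection without counting against the antibody, because the decisive comparison is between the two treated samples.

The researcher should therefore expect, at roughly 65 to 70 kDa, a faint or undetectable band in parental cells given vehicle, a clearly stronger band in parental cells given TGF-β1, and no band in the knockout under either treatment, with comparable loading controls throughout. This pattern is very likely across the triplicates, although the fold increase need not match that of the mRNA.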